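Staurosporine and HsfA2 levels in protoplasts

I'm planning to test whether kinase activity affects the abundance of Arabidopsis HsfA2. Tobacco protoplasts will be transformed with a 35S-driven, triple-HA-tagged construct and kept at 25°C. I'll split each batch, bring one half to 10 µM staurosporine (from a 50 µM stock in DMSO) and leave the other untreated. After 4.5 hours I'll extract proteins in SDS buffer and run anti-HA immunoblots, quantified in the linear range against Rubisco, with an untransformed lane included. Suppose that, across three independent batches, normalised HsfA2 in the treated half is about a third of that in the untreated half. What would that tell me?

It would tell you that the treatment lowers HsfA2, but you could not attribute that to staurosporine or to kinase activity.

The reason is the solvent. Reaching 10 µM from a 50 µM stock is a fivefold dilution, so the treated half sits in 20% DMSO while the other has none. Protoplasts generally tolerate up to roughly 1%. At 20%, nearly 3 M, hours of exposure will damage membranes, impair protein synthesis and probably kill many cells, which could easily account for a two-thirds loss.

Normalising to Rubisco will not correct this, because Rubisco is an abundant, stable, pre-existing protein, whereas your HsfA2 depends on recent expression in living cells. Three batches simply reproduce the same solvent exposure.

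Make a 10 mM stock and dilute it 1,000-fold, giving 0.1% DMSO, and add the same amount of DMSO to the control. Check viability and include a co-expressed 35S-driven reporter. If HsfA2 still falls while those hold steady, you will have evidence that a staurosporine-sensitive kinase helps maintain its abundance.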